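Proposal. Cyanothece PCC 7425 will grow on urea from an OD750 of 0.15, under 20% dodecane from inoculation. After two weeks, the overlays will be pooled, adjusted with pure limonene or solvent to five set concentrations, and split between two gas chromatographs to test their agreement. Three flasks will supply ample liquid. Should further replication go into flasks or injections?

Review. Using a familiar solvent with a different nitrogen source caught my attention, because something benign in one medium can be harmful in another. In this strain, early dodecane barely affects nitrate cultures but reduces growth and yield in dilute urea cultures. A production experiment would call for a tolerance check and about 72 hours without overlay.

To mislead you, however, that loss must enter the quantity being compared. Here you set the limonene concentrations after harvest, and both instruments receive the same liquid. The cells may well be inhibited, but that cannot create a disagreement between chromatographs.

Keep the three flasks and overlay them at inoculation. Put the extra effort into replicate injections at each concentration, in random order, and analyse the paired differences.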